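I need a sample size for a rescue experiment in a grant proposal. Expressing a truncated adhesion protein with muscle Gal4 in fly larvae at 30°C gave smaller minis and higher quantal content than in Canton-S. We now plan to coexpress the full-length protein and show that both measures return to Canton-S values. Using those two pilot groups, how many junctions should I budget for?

Your pilot cannot supply the effect size yet. At 30°C, the driver by itself can make minis about a third smaller and quantal content about half again as large, so even perfect rescue might never reach Canton-S values. Record co-reared Canton-S, driver heterozygotes, and expressing larvae to measure that gap in your stocks. Base the power calculation on the difference between expressing larvae and driver heterozygotes, which are also your rescue target. Confirm that difference at 25°C, checking expression, because heat can undermine compensation. If the groups match, there may be nothing to rescue.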